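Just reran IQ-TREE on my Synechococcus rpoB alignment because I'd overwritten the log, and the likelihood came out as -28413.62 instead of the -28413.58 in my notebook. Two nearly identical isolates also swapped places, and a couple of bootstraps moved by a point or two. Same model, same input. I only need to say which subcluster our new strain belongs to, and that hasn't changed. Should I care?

No, that's normal variation between runs. IQ-TREE's tree search and bootstrapping both use random numbers, and it picks a new seed each time unless you supply one. A difference of 0.04 log-likelihood units is negligible. Nearly identical isolates can swap because there are too few informative sites to settle their order, and a point or two of bootstrap support is ordinary sampling noise.

What matters for your assignment is the branch grouping the new strain with that subcluster's reference strains. If it has at least 95% ultrafast bootstrap support, or roughly 70% with the standard bootstrap, you can report the placement and move on. Just avoid reading anything into the order of those two isolates.

Use the tree, likelihood and support values from the new run, so that everything matches the log you have, and add a line to your notebook explaining the rerun. The seed is printed near the top of that log. To reproduce a run in future, pass it with -seed and keep the same version and thread count, with a single thread being safest. Giving each run its own name with -pre will stop the log being overwritten again.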